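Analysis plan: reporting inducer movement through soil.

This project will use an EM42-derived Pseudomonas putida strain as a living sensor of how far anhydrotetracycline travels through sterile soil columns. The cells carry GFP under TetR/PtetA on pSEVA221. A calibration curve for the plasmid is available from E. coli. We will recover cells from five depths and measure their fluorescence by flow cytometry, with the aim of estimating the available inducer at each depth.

The conventional analysis would reuse the existing curve after correcting for a higher baseline, but no correction can recover a response that has disappeared. This cassette can be nearly fully active in untreated P. putida despite its low-copy backbone. Bright cells would then falsely suggest that inducer had reached every depth.

Our working expectation is therefore about onefold induction. That expectation rests on sparse evidence, and other laboratories obtain regulation from Tet designs, including some of the same name. We will verify our own plasmid before loading any columns.

Liquid cultures of both species will receive either no inducer or 0.5 µM anhydrotetracycline and will be measured at zero, one and two hours, alongside empty-vector controls. For each host and time, we will calculate F = (I − E)/(U − E), where I, U and E are the induced, uninduced and empty-vector medians.

If the P. putida peaks separate, we will build a full calibration in that host. If they are bright and overlapping, with F near one, we will classify the reporter as constitutive and estimate no concentrations until a retuned or replacement regulator passes the same test.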